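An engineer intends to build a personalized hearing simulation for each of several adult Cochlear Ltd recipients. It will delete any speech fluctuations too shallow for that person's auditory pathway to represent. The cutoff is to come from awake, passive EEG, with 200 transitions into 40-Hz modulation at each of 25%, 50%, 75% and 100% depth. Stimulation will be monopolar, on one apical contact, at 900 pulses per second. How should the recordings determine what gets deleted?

Begin by writing each trial as a sum:

EEG = onset transient + neural oscillation + implant artifact + noise.

The transient is the cortical change response, and the oscillation is the steady-state response. Either demonstrates encoding, so losing one cannot justify deletion. Indeed, under these conditions adults usually lack a detectable transient at 25–75% depth, yet most retain the oscillation at 50–75%. A cutoff taken from the transient would delete fluctuations they encode.

Both terms therefore need testing in the same trials. The transient is slow, so low-pass at 14 Hz and apply Hotelling's T² after onset. The oscillation has consistent phase, so its complex 40-Hz Fourier coefficients have a nonzero mean, which T² tests at 0.05.

Artifact passes that test too. Reduce it by interpolating across pulses and reading the mastoid opposite the implant against Cz. Then exploit neural delay. A delay of τ seconds gives

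phase lag in degrees = 360 × frequency × τ + constant.

Hence record every recipient at 34, 37, 40 and 43 Hz at full depth, regress unwrapped lag on frequency, and calculate τ = slope/360. Neural activity gives 30–50 ms, and artifact gives almost zero.

With a neural delay confirmed, first try the shallowest significant depth as an upper bound on the encoding cutoff, and keep 40-Hz fluctuations at least that deep in that contact's simulated channel.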